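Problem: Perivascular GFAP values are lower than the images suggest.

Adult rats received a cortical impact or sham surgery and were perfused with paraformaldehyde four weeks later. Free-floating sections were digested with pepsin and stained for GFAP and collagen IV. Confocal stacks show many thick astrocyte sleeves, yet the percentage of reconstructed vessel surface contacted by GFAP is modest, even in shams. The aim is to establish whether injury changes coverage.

Likely cause: The heaviest sleeves may be outside your reconstruction. GFAP-rich segments of fixed rat vessels are often collagen IV-negative despite retrieval, regardless of injury. Losing them depresses coverage, possibly by different amounts in each group.

Check: Follow several sleeves while toggling the collagen channel. The pattern rests on sparse evidence and may vary with the antibody. A gap does not demonstrate basement membrane loss.

Remedy: Reconstruct vessels from a separate label that continues through the sleeves and leaves GFAP staining intact. A cold-perfused fluorescent dextran–acrylamide cast is a candidate, although it needs validating in rats. In mouse brain, tomato lectin can be patchy and fluorescent gelatin can reduce GFAP-positive area, so compare against conventionally fixed controls.

Set one contact distance from clearly apposed processes. For each rat, divide the surface lying within that distance of GFAP by the entire vessel surface and multiply by 100. Recalculate on collagen-positive segments to estimate the bias in sham and injured animals.

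If relabeling is impossible: Explicitly limit the result to collagen-positive segments and mention the gaps in the legend.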